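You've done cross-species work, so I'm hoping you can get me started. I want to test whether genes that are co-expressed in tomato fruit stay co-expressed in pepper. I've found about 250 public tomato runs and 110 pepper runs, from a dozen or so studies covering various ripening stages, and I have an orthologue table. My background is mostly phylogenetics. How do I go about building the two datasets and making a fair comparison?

I'd build a network for each species separately, then compare them through your orthologues.

1. Keep comparable fruit tissues and stages, merge runs from the same sample, and quantify everything with Salmon.
2. Drop poor libraries and weakly expressed genes, apply DESeq2's variance-stabilising transformation, and remove study effects while protecting stage. Check each gene for remaining dependence on log library size, which can create or hide correlations. If present, regress it out gene by gene, again protecting stage.
3. Start with one-to-one orthologues, adding duplicated families later.
4. Subsample tomato to match pepper's sample size and stage mix, then build signed WGCNA networks.
5. Run modulePreservation in both directions. Zsummary above 10 indicates strong preservation and below 2 indicates little evidence, though it grows with module size.

For a fair benchmark, compare independent sets of tomato studies, which shows how much disagreement arises within a species. Also repeat with stage regressed out, since ripening alone correlates thousands of genes.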